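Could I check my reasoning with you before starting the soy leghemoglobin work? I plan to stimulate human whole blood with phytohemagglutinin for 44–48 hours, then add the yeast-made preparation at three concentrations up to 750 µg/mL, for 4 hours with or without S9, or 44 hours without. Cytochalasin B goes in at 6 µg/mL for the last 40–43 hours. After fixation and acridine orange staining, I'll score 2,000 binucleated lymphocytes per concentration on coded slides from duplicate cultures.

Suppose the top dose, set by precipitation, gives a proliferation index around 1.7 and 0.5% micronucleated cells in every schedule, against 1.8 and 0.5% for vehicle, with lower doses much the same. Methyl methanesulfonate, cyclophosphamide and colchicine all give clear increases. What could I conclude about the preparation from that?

Let's start with what we count: small DNA-containing bodies left outside the main nuclei of cells that have divided. A harmless preparation would give vehicle-level counts, but so might one that stopped damaged cells from dividing.

We can size that possibility from the proliferation index. Since 1.0 means no division, cytostasis is 1 minus 0.7/0.8, or about 12.5%. That is far below the roughly 55% normally accepted at a top dose. We also score only binucleated cells, and the long collection period gives delayed cells time to appear. With lower doses equally negative, arrest is not a credible explanation.

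Could heme or precipitate hide the signal? Heme absorbs light, but whole blood already contains far more hemoglobin than we are adding, and most soluble material is removed during harvest. Precipitate would have to obscure micronuclei while leaving the cells scorable, and the lower doses give the same answer. Meanwhile, the positive controls show that we can detect chromosome breakage, damage requiring S9 activation, and chromosome loss.

So we can read this as a valid negative, assuming the vehicle value sits within your laboratory's usual range. The preparation did not induce micronuclei in cultured human lymphocytes up to the precipitation-limited 750 µg/mL, after four hours with or without S9 or 44 hours without, and it caused little cytostasis. Precipitation is an accepted reason to stop at that dose. We would report no evidence of clastogenic or aneugenic activity under these conditions, leaving point mutations to a separate assay.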